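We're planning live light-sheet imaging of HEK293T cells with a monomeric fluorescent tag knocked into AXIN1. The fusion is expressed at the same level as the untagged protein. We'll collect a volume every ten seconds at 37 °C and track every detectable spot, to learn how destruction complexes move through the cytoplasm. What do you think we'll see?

Most people would warn that excess AXIN1 forms artificial puncta, but your normal expression level disposes of that. I'd think instead about what else the cells express. Tracking favors bright objects, and if a transforming protein has piled your target into one place, that pile is what the software will follow.

In HEK293, adenoviral E1B-55k can pull endogenous AXIN1, APC, DVL2 and tankyrase into an aggregate beside the nucleus, usually one per cell and 1–4 µm in diameter. HEK293T has similar bodies. You may therefore see one dominant spot over a faint haze, and mistake its motion for that of native complexes, which could be unresolved within the haze. I can't promise this for your clone, because labs get mixed results with engineered derivatives.

Before filming, fix some cells and co-stain E1B-55k. Don't judge by location, as AXIN1 can also sit near the nucleus in cells without the viral protein. If aggregates are present, fix and stain after each movie too, fill the E1B-55k mask in three dimensions, and analyze tracks ending in it separately. Then image about 72 hours after knockdown with two independent siRNAs, which should disperse E1B-dependent bodies, and confirm the movements you intend to report in an unrelated knock-in line lacking E1B-55k.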